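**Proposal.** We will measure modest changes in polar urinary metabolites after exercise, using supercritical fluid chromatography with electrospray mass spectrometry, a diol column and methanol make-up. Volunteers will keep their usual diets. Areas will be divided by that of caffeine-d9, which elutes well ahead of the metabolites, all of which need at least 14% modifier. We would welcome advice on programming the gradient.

**Review.** Coffee drinking is the obvious worry, but the mass spectrometer distinguishes your labelled standard from dietary caffeine.

My concern is that the normaliser is measured apart from what it normalises, so any disturbance peculiar to it becomes an apparent change in every target. In yeast DNA-binding maps, for example, a mutation can strengthen the separately measured enzyme control and make intact binding seem lost.

If you start low to retain caffeine, it will elute in nearly pure CO2. Its area can then swing between injections, probably because the spray pulses, even with make-up flowing and retention stable. Results would err high and low, and a real exercise effect could be missed.

I recommend starting a few points below the first analyte's requirement, at about 10%, and running to 50%. As the supporting evidence is preliminary, compare six spiked-urine injections starting at 10% with six at 2%. Tabulate relative standard deviations for caffeine, metabolites and ratios separately, and confirm early resolution. If caffeine sits in the solvent front, or ratios vary more than raw metabolite areas, substitute a labelled compound eluting among the metabolites.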